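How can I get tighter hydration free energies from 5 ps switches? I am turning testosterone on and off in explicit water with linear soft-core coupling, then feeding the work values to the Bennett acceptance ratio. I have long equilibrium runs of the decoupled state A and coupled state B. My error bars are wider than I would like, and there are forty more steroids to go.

**Best answer:** Water leaves your growing steroid too late, wasting work. Keep soft-core and switch with enveloping distribution sampling:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

From each equilibrium run, get the mean μ and standard deviation σ of ΔU = U_B−U_A. Use E = (1−λ)μ_A + λμ_B and start with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

Negative s pulls ΔU toward the moving offset, opening the cavity sooner. Count the offset's motion in the work and add μ_B to Bennett's A-to-B result. Evidence covers one force field, so compare dissipation with your linear runs.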